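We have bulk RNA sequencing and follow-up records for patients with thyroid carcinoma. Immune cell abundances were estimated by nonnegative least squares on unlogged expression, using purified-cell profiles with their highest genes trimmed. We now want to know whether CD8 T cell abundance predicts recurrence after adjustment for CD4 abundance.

The recurrence model inherits any error in these estimates. Transcripts add, so gene g measures Y_g = Σ_c f_c X_gc + e_g, with abundances f, references X, and tumor contribution e. Minimizing squared residuals shifts f_CD4 − f_CD8 roughly in proportion to Σ_g e_g(X_g,CD4 − X_g,CD8). One enormous e_g therefore pushes similar subsets apart, and reference trimming never sees it.

So first correlate the subsets across tumors. If Pearson r ≤ -0.3, remove the union of each tumor's most expressed remaining signature gene from all tumors and references. Refit, repeating until r exceeds -0.3. This cutoff is heuristic, so check surviving markers and subset staining before modeling recurrence.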